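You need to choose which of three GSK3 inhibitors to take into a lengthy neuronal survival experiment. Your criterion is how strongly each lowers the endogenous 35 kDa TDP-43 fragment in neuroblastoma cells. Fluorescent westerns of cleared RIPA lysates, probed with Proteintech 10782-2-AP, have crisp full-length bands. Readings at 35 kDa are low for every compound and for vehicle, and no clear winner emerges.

The likely cause is the antibody. This polyclonal can miss the basal fragment despite an overlapping immunogen, so a compound that removes over half of it may score like an inactive one. Scanning harder also raises background. Postpone the ranking until you have done the following.

1. Repeat the blot with Abcam ab57105, diluted 1:1,000, overnight at 4°C. Switch to a near-infrared anti-mouse secondary.
2. Inspect the vehicle lanes. Their fragment must be strong enough that a loss exceeding half would leave a quantifiable band.
3. Brighten the view to locate the fragment, but measure unsaturated raw signal, excluding spill from 43 kDa and subtracting local background.
4. Rank compounds on fragment/loading control and fragment/full-length, each relative to vehicle, starting with four to six biological replicates. Check full-length/loading control for general loss of TDP-43.

Support for this antibody choice is limited and varies across laboratories, so compare both antibodies on your vehicle lysate. The ranking reflects soluble fragment only, and a compound that promotes aggregation could also score well.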